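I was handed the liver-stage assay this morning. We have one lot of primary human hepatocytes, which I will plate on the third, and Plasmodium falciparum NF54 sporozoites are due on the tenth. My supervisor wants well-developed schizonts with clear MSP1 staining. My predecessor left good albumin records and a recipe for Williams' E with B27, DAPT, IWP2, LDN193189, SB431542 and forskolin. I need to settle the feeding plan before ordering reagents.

Albumin is the only support I have for this recipe, and it tells me nothing about parasites. Those five compounds together will probably give fewer, smaller schizonts than B27 alone, although three are useful separately. I need size and MSP1, so my first candidate is 0.5 µM IWP2 by itself in serum-free B27 medium. I don't know how large the cocktail's penalty is in our cells, so I'll run base, single additives and full recipe on the same sporozoite batch. The recipe stays only if its schizonts beat both the base and the best single additive.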